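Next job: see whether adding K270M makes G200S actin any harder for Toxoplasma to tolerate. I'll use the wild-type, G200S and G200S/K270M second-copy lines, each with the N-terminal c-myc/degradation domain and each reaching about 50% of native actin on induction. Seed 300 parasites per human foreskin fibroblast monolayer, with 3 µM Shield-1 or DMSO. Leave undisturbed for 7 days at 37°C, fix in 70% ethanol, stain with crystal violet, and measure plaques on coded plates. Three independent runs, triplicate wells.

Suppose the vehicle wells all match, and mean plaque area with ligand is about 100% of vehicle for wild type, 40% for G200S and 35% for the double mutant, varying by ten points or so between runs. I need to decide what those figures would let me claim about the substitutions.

A plaque assay, borrowed from lytic viruses, relies on an agent that destroys cells and spreads locally through a stable monolayer. Toxoplasma in undisturbed, contact-inhibited fibroblasts meets those requirements, so area is a fair summary of repeated invasion, replication and egress. It won't tell you which step is impaired.

One concern is whether the induction system suits a week-long assay, since Shield-1 could harm the cells or lose effect. Toxicity would have to remove more than half the plaque area to explain your result, yet the induced wild-type line stays at 100%. That also clears the tag and the extra actin as sufficient causes. Some fading of induction could soften both phenotypes, but the lines share the same domain and reach similar levels, and the ligand clearly acts for long enough to produce a large effect.

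The other concern is that G200S might already push the assay to its floor, hiding further harm. That would require plaques close to the smallest you can measure, with worse ones dropping out of the average. At 40% of control area, their diameter is still about 63% of normal, so there is room to see a further fall. Plaque counts from the same wells will show whether any are being lost.

You can claim that expressing G200S actin, alone or with K270M, at about half the native level substantially impairs plaque growth, whereas the same amount of wild-type actin does not. You can also say that adding K270M caused no detectable further impairment. The five-point gap is smaller than your run-to-run variation, and its 95% interval could be roughly twenty points either way, or narrower if the lines move together between runs. So don't claim that the double mutant is worse or that the two are equivalent. A modest extra cost remains possible, and these lines don't test K270M on its own.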